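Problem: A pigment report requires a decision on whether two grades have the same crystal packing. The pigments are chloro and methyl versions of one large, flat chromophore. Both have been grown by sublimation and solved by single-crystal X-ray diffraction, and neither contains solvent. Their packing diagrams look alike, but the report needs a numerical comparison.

The routine response is to quote a 3-D XPac match or a default Mercury overlay, yet either can pass crystals that pack differently. XPac may find a repeating arrangement made of only every second molecule, even in solvent-free crystals. Mercury's 15 flat molecules may all belong to one double layer, leaving its stacking untested.

Remedy: Run XPac on the shared chromophore atoms at default tolerances, and inspect the matched arrangement, or construct, for omitted molecules. Then compare 30 molecules in Mercury, allowing molecular differences, with tolerances of 20% and 20°. Enlarge the cluster if it stays within a double layer.

If alternate molecules are omitted, report the common subset and how the rest differ. If the overlay fails beyond a double layer, rule out marginal tolerance failures, then report a common layer with different stacking. Call the pigments isostructural only if the construct omits nothing and the entire cluster overlays.

A small dissimilarity index or root-mean-square deviation cannot rescue an incomplete match, because both ignore the molecules that failed.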